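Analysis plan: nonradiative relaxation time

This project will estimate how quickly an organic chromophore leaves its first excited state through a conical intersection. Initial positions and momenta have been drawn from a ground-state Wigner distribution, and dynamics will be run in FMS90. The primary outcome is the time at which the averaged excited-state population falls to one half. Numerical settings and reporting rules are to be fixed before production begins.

The primary analysis will use omax = 0.5. We will not seek convergence by increasing it, because it sets both the least overlap a child must have with its parent at spawning and the most it may have with existing functions after back-propagation. Settings near 0.9 or 0.1 can consequently suppress needed spawns and inflate the half-life, so they will contribute to neither the estimate nor its uncertainty. Because support for the recommended interval is limited, we will repeat the same initial conditions at 0.4 and 0.6 and report any differences.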